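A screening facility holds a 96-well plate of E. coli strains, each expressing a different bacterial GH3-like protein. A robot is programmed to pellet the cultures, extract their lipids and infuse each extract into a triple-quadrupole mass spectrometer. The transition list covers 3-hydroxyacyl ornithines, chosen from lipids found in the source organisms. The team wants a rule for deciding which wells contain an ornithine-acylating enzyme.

Ion counts reflect product, and product forms only where enzyme meets usable substrates. GH3-like proteins need free fatty acid, which living E. coli may scarcely provide, so active wells can read as background. It follows that the robot should lyse the cells, add ATP, Mg²⁺, ornithine and detergent-dispersed fatty acid, and incubate before extracting. Counts also depend on the acid, and the native 3-hydroxy chain can perform poorly. Hence, run a parallel palmitate plate, adding precursor [M+H]⁺ 371.327. Call ATP-dependent signals absent from empty-vector wells hits. Only one enzyme underlies this reasoning, so keep both plates.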